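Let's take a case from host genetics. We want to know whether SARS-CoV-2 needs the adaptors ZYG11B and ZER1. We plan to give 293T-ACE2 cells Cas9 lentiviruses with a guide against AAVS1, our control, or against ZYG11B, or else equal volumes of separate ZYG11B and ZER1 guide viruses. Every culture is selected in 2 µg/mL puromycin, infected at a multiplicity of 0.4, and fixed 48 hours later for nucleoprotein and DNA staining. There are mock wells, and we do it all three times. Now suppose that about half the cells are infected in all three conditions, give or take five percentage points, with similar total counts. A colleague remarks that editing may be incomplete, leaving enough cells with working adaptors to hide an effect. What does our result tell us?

Let's ask how much editing would have to fail to hide a requirement. We start with 50% of control cells infected. If a cell lacking the adaptors cannot support infection, and a fraction f of cells lack them, we expect roughly 50% × (1 − f). Staying within five points requires f to be below about a tenth. A multiplicity of 0.4 initially reaches at most about a third of the cells, so our readout probably includes some spread, and resistant cells would tend to slow that too.

With a reasonable guide in selected 293T cells, we might roughly expect 50–80% to lose ZYG11B function. If it were essential, infection would fall to 10–25%. Surviving unedited cells would not conceal that, although a dud guide could. Similar cell counts also argue against substantial differential killing masking a change.

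The double condition is weaker, because either virus confers puromycin resistance. If each virus reaches 60–90% of cells, plausible in this easily transduced line, about 43–82% of survivors carry both. With 70% knockout per gene, roughly 20–40% are double nulls. An absolute requirement for at least one adaptor would then lower infection to 30–40%, which we should still see. To hide it, we would need poor editing or low transduction, around 30% per virus. That is possible with a low-titre Cas9 stock and worth checking, but ordinary incomplete editing is not enough.

Our likeliest reading is therefore that SARS-CoV-2 has no strong requirement for these adaptors to infect 293T-ACE2 cells over 48 hours. We are more confident about ZYG11B alone than about the pair, and our colleague's point leaves room for modest contributions. Before calling both dispensable, we should confirm editing and protein loss in these pools, turning to verified double knockouts if depletion is poor.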